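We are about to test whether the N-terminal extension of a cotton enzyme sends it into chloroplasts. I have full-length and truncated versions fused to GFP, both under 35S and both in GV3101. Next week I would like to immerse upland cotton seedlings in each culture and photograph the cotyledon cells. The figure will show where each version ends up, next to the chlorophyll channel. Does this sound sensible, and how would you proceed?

Go ahead with both constructs in GV3101, which is adequate for localizing GFP in cotton cotyledons.

I would advise differently if you were measuring promoter strength with GUS. There, GV3101 can sacrifice some 90% of the signal obtainable with LBA4404, while LBA4404 provokes the largest rise in a wound marker, so I would normally suggest EHA105 with 0.01% Tween 20. Your figure, however, depends on the position of fluorescence within a cell, and gives you no reason to change strains.

Inoculate separate batches of week-old seedlings with the two cultures, allowing a few extra for those that fail to transform. Finish any vacuum treatment before adding bacteria. After immersion, wash the seedlings, grow them on medium without cefotaxime, and image them about five days later.

Record GFP and chlorophyll in separate channels, and overlay them for cells from several seedlings. If the full-length protein coincides with chloroplasts and the truncated one stays outside them, conclude that the extension is needed for chloroplast targeting.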